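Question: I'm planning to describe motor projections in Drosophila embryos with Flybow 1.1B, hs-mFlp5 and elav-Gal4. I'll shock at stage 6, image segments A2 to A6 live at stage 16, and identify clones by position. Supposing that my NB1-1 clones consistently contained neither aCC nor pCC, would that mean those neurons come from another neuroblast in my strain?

Best answer: You are inferring ancestry from a shared color, which records descent only from the moment the color switches. If switching lags behind the stimulus, the oldest offspring branch off unmarked and look unrelated.

Here aCC and pCC are the first-born neurons of NB1-1. Their absence is expected with this method, and reassigning them would be a mistake.

Flybow recombination is thought to happen after a neuroblast delaminates, often after its first division, even when you shock early. Recognize NB1-1 by its cluster and remaining axons, and list the missing cells against a dye-labeled reference. To test their parentage, label single neuroectodermal cells with DiI. For the wider description, keep your stage 5–8 cohort and shock a separate one at stage 11, about 6–7 hours after laying at 25°C, to recover the late-delaminating lineages.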